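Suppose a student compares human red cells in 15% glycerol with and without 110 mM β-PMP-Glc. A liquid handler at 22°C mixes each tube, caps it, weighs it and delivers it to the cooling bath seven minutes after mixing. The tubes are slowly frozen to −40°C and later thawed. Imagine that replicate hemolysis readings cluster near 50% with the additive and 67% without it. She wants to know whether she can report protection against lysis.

**1. When would such a comparison hide the additive's benefit?**

It would if tubes were frozen immediately or after a brief stay on ice, which leaves only about a fifth of treated cells intact. The additive requires 5–10 minutes at room temperature.

**2. Does that affect her tubes?**

No. Every tube, including each control, already spends seven minutes at 22°C between mixing and cooling.

**3. What should she conclude?**

She should subtract hemolysis from 100% as usual and report that the additive raises the intact fraction from about a third to about half.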